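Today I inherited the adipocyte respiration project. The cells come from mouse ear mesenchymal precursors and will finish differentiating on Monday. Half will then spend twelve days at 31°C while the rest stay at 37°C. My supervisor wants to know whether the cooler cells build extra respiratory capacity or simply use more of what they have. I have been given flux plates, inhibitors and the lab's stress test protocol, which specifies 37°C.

Above all, I need to measure both cultures at 31°C as well as 37°C, making four conditions. I expect a basal increase of around 2.5-fold either way. The maximum is the vulnerable reading, because warmed adapted cells seem to run near their limit while controls also accelerate. Following our protocol alone, I could see matching FCCP peaks and wrongly answer that the cells just use more of what they have.

To get both groups onto each plate, I will cut plates in half, culture the halves separately and rejoin them for the assay. Cell numbers will drift, so I will normalize to DNA. Replating onto adhesive-coated wells and inverting overnight would control numbers better, but I would rather avoid the risk of dedifferentiation.

Each plate gets about 90 minutes without CO2 at its own assay temperature. I will start FCCP at 1 µM, titrate it in every condition as a precaution, and end with rotenone/antimycin.

My basal value is the initial rate minus the inhibitor-resistant rate, and my maximum is the FCCP peak minus that same background. I must use each well's own background, since it can be elevated in adapted cells at 31°C. Spare capacity is maximum minus basal.

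I will compare cultures within each assay temperature and test the culture-by-assay temperature interaction for each parameter separately. If basal divided by maximum approaches one in the warmed cells, I will suspect masking, although what sets that limit is unknown.

To verify any gain, I will look for increases in the mitochondrial-to-nuclear DNA ratio, ADP-stimulated respiration of isolated mitochondria, and subunits of complexes I–III. The effect rests on one laboratory's work, so I need to establish its size in our cells.

Should the 31°C run fall through, I will report the basal result, note that similar maxima at 37°C can hide an increase, and leave capacity and reserve open.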